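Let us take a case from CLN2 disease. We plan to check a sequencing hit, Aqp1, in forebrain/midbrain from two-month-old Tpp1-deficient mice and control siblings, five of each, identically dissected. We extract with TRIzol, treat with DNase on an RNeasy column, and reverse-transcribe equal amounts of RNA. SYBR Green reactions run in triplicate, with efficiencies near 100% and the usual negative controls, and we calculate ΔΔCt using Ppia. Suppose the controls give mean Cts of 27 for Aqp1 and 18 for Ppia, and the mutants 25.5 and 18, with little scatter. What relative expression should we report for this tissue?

We first subtract the reference Ct from the target Ct in each group. The controls give a ΔCt of 27 − 18 = 9, and the mutants give 25.5 − 18 = 7.5, so ΔΔCt is −1.5. With efficiencies near 100%, each cycle represents a doubling, and the ratio is 2^1.5, or about 2.8.

Since we have only one reference gene, we should ask whether disease has altered Ppia. To explain this result, it would have to fall nearly threefold in the mutants, delaying its Ct by about 1.5 cycles. Yet we used equal amounts of RNA and obtained a Ct of 18 in both groups, with little scatter. A real fall could be hidden only by an equal and consistent increase in cDNA yield from the mutants, which is implausible for samples processed alike. Ppia is doing its job here.

We report Aqp1 mRNA in mutant forebrain/midbrain at about 2.8 times the control level, normalised to Ppia, in agreement with the gene's identification as a sequencing hit.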